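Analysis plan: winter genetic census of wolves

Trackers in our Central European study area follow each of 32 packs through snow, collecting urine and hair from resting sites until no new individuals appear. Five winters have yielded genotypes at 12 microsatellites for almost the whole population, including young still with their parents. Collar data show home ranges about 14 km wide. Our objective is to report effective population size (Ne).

The usual precaution against family clusters is to exclude close relatives over a generous distance, expecting sibship-based Ne to rise. With almost everyone genotyped, reaching well past one territory can instead remove a third or more of the estimate. We will therefore thin first-degree pairs only within 14 km before running COLONY. As this effect is little tested, we will repeat at 10 and 25 km and report all estimates with sample sizes. We will favour the distance that best matches demographic Ne, approximated by our 32 packs.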